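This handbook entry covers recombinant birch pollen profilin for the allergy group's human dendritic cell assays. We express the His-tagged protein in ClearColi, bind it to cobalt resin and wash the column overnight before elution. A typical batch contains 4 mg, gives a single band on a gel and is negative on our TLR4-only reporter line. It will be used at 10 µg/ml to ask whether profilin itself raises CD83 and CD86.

Treat every batch with polymyxin B resin, and release it only after testing on CD14-rich monocytic reporters. ClearColi's lipid IVA does not activate human TLR4, but other stimulants survive column washing and can imitate maturation by profilin. They are probably TLR2-activating lipoproteins that accompany lipid IVA onto polymyxin.

1. Dialyze into phosphate-buffered 150 mM NaCl, pH 7.4, and adjust to 1 mg/ml. Reserve an untreated sample so that you can judge the cleanup.
2. Take 200 µl of resin per milligram of protein, or 800 µl for 4 mg. Wash it twice with endotoxin-free PBS to remove the storage solution.
3. Mix resin and protein continuously for 8 hours at room temperature. Start with a small portion, because stability and recovery are not assured.
4. Remove the beads, sterile-filter, measure the concentration again and freeze aliquots.
5. Titrate treated and untreated profilin at matched concentrations above and below 10 µg/ml. Otherwise, lost protein could look like improved purity.
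6. Run this titration on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Do not substitute reporters lacking these additions. They can respond well to synthetic lipopeptide yet weakly to these contaminants, probably because CD14 amplifies the signal.
7. Incubate 50,000 cells in 100 µl for 24 hours and read fluorescence in viable cells. Include buffer to set the baseline, and ultrapure LPS and a synthetic lipopeptide to show that both pathways work.
8. Accept the batch when the working dose is indistinguishable from buffer. If it fails, repeat with fresh resin or move to mammalian expression.
9. Before crediting profilin with maturation, confirm the effect with mammalian-made profilin or compare it against an identically processed empty-vector preparation.

These conditions rest on limited evidence. Treatment reduces activity without proving complete removal, and its effect on dendritic cell responses is not established, so the final control is required.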